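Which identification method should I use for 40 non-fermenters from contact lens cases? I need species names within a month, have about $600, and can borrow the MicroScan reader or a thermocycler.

I'd use the thermocycler and send 16S rRNA PCR products for Sanger sequencing. Lens cases often yield environmental non-fermenters that MicroScan's clinical database misses or misnames.

Streak each isolate to purity and freeze a glycerol stock. Heat a little colony in 100 µL of water at 95°C for 10 minutes, spin, and use 1 µL in a 25 µL PCR with primers 27F and 1492R. After initial denaturation, run 30 cycles of 95°C for 30 seconds, 55°C for 30 seconds and 72°C for 90 seconds, including a water control. If a reaction fails, dilute the lysate tenfold.

Order one 27F read each. At roughly $5 to $8 with cleanup, plus $120 for reagents, expect $320 to $440 and about two weeks. Search trimmed reads against type strains in EzBioCloud, looking for at least 99% identity and a clear gap to the next species.

Some Pseudomonas, Acinetobacter and Achromobacter will remain ambiguous. Spend the remainder on rpoD, rpoB or nrdA respectively, and report anything unresolved by group or complex.

Before ordering, ask a nearby hospital or veterinary lab about MALDI-TOF. At $10 an isolate or less, it would be a faster first pass. MicroScan makes sense only if panels are free and most isolates look like Pseudomonas aeruginosa or Stenotrophomonas.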